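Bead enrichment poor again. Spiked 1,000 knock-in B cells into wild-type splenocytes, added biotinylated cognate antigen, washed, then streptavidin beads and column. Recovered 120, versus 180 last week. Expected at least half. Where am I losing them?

My first suspect is too little bead labeling, which sends the cells into the flow-through. Find out by spiking 10,000 dye-labeled cells and counting the input, washes, flow-through and eluate with counting beads. Use the dye or a congenic marker, since enrichment antigen can block later antigen staining.

1. If they're in the flow-through, antigen is probably dissociating or being internalized before the beads bind. Keep everything cold and use preformed antigen-streptavidin-PE tetramer at 5 to 10 nM for 30 minutes, followed by anti-PE beads. Use PBS with 0.5% BSA and 2 mM EDTA, avoiding biotin-containing RPMI, and desalt homemade antigen to remove free biotin.

2. If the eluate has them by dye, your usual stain or gate is missing them, and capture is fine.

3. If the input is already low, the spike is at fault. Dilute in carrier splenocytes, and correct for viability and the fraction of knock-in cells that actually bind antigen.

4. If the fractions don't add up, suspect spins or column retention. Spin at 300 to 400 g for ten minutes, filter before loading, and elute twice with the plunger, off the magnet.

Run your current method beside the tetramer on the same mixture. If both fail and you have a congenic marker, enrich on that to test the column independently of antigen.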